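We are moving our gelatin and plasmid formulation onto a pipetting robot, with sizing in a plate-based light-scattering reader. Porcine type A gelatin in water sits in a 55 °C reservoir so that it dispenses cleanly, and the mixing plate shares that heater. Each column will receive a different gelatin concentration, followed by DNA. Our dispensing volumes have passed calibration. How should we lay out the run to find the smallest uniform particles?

Turn the heater down to 37 °C once the gelatin has dissolved, and wait for the reservoir, plate and DNA to equilibrate. At 55 °C you risk broad distributions and roughly doubled diameters, and comparing columns would not expose a fault that they all share.

Fill the columns with 2–10 mg/mL gelatin in unsalted water near pH 6. Dispense matching volumes of 100 µg/mL plasmid, giving 20:1 through 100:1 by weight, and mix vigorously for a minute. Robot mixing is unvalidated here, so include reference tubes vortexed at maximum speed, and confirm the temperature effect with separate runs at 23 and 55 °C.

Look for 150–200 nm with polydispersity near 0.2, and measure zeta potential separately. Choose an actual column just beside neutrality. Do not fit a smooth optimum, since neutral mixtures aggregate.

Save the hot setting for stabilizing assembled particles without crosslinker. Program four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes, then check nanoparticle tracking counts across four hours in medium at 37 °C.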